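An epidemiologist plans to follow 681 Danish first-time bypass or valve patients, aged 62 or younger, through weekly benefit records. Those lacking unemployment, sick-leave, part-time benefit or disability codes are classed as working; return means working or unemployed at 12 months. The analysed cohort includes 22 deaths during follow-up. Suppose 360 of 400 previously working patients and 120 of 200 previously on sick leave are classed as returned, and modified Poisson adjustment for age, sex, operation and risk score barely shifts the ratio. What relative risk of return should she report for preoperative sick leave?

Benefit records identify work indirectly, through the absence of payments, and modified Poisson regression estimates the ratio of the proportions classed as returned. Here these are 120/200, or 60%, and 360/400, or 90%.

Because benefits stop at death, someone who died could be counted as working. However, the 22 deaths are only about 3% of the cohort. If all were miscounted and spread proportionately, correcting them would give roughly 0.65. Even placing all 22 in the sick-leave group gives 0.54, while placing all in the working group gives 0.71. Deaths should be coded as non-returns, but they cannot account for the 30-point gap, and a realistic split moves the ratio by only a few hundredths.

She should report a relative risk of about 0.67, with a 95% confidence interval of roughly 0.59 to 0.75 from these counts, alongside the nearly identical adjusted estimate. Patients on sick leave before surgery were about a third less likely to have returned to the workforce at 12 months.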